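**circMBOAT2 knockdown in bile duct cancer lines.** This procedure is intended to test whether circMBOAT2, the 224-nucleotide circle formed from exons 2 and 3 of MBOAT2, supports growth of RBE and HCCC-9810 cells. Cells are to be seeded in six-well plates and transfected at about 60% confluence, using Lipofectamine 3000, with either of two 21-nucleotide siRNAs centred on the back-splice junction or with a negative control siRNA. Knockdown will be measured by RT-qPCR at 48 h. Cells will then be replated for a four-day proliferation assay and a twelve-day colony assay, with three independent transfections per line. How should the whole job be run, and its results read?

I start by picturing a cell taking up the lipid complexes. Within hours the guide strand is loaded into Argonaute and meets both the circle and linear MBOAT2 mRNA. Could it cut both, since they share exons? Only the circle joins the end of exon 3 to the start of exon 2. The mRNA offers about ten or eleven contiguous matching bases, too few for efficient slicing. Seed-mediated repression remains possible, but it is usually weak in coding sequence, so I doubt it would remove enough mRNA to explain a growth defect.

At 48 hours the cell is trypsinised, waits briefly in suspension and reattaches. Loaded Argonaute travels with it, and control cells endure the same handling. Is the circle still depleted when growth is measured? Each division dilutes the siRNA, but silencing commonly lasts roughly five to seven days, covering most of the proliferation assay. By the end of the colony assay, fourteen days after transfection, the circle has probably recovered. Early lost divisions still leave smaller colonies, so this should soften an effect without creating one.

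I would therefore run it as planned. I would measure the circle with divergent, junction-spanning primers on random-primed cDNA, and the mRNA with primers outside exons 2 and 3, looking for roughly 70% or greater circle depletion with little mRNA change. I would replate equal viable counts promptly, perhaps 2,000 cells per 96-well for daily readings and 500 to 1,000 per six-well for colonies, keeping a spare well for RNA on assay day four. I would score colony size as well as number. If both siRNAs slow both lines while sparing the mRNA, I would conclude that circMBOAT2 supports their growth. An effect from only one, despite similar knockdown, would suggest off-target activity, while unchanged colonies alone would be weak evidence against a role.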